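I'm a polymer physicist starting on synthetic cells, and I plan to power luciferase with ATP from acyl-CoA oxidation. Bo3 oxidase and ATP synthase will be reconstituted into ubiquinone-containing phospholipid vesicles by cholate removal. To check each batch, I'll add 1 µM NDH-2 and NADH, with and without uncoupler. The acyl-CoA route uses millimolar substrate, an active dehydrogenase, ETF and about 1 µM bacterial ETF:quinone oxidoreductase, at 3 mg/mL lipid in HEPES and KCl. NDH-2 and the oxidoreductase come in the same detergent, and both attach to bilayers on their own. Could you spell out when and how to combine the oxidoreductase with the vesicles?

Since the oxidoreductase binds bilayers unaided, the obvious move is to add it to finished vesicles, as you do NDH-2. That puts it all outside, where ETF can reach it. But its detergent enters the membrane too. You have about 4 mM lipid, so a twentyfold dilution of a stock containing 1 mM detergent would give roughly one detergent molecule per eighty lipids. That won't dissolve vesicles, but it could increase proton leakage.

Would a successful NDH-2 check rule that out? Only if the two routes pumped at similar rates. NDH-2 reduces quinone rapidly, letting bo3 outrun a considerable leak. The relay through dehydrogenase and ETF is likely to be much slower, even with abundant substrate. Because ATP synthesis needs a threshold proton motive force, the same leak could spare your check yet abolish synthesis from acyl-CoA.

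Adding the oxidoreductase before detergent removal should reduce that risk. Perhaps half will end up facing inward, but I would accept that loss for a tighter membrane. Oxygen consumption worries me less, since a slow chain in a shallow, open sample should stay aerated. The substrate matters more, because long-chain acyl-CoA at millimolar levels is itself a detergent.

So I would co-reconstitute, though the size of the benefit is uncertain without knowing your carryover. Mix the oxidoreductase with the cholate-solubilized lipid and quinone alongside bo3 and ATP synthase, at about one per 4,000 lipids. Incubate cold for around thirty minutes, then remove the cholate as planned. Follow with polystyrene adsorbent beads if the stock detergent dialyses poorly, as dodecyl maltoside does. Run the NDH-2 check on a separate aliquot. To the rest, add ETF, dehydrogenase, ADP, phosphate, magnesium and the luciferase reagents, and start with the shortest acyl-CoA your dehydrogenase handles well.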